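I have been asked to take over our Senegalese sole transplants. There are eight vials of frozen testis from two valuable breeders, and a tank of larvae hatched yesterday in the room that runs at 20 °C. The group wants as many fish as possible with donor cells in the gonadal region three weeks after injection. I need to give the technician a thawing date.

My instinct is to inject early, before immunity develops, but that could more than halve my yield. I need larvae just beginning metamorphosis, when roughly one in four incorporates cells. Much earlier or later, I should expect around one in ten at best.

At 22 °C, that means day 10. Our room is cooler, and 220 / 20 suggests day 11. That rule is untested and the exact optimum is uncertain, so I will inspect the larvae daily and thaw when they are near 5.2 mm and starting to transform.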